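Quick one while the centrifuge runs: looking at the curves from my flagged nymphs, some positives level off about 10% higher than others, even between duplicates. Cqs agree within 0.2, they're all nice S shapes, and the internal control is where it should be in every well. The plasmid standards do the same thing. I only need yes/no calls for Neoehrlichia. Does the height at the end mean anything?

No, a 10% difference in plateau height means nothing for your yes/no calls. By the final cycles the reaction is running out of steam, and where it levels off depends on small differences in volume, primer and probe amounts, and the optics of each well. It tells you very little about how much Neoehrlichia was in the nymph, and your plasmid standards doing the same thing confirms that it's ordinary variation.

With clean S shapes, Cqs within 0.2 and a steady internal control, the assay is behaving well. Keep the threshold in the exponential phase, well below the lowest plateau, and call them as usual, provided your negative controls are clear. There's no need to rerun anything.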